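When computing the conductance of a pentameric ligand-gated channel from an open cryo-EM structure, it is natural to restrain the backbone to the deposited coordinates so the pore stays open. Doing so can produce false rectification. Non-desensitizing ELIC5 (PDB 8TWV) conducts about equally in both directions in recordings. Restrained this way, with CHARMM36 in POPC and 150 mM NaCl, it gives the right outward conductance but about fourfold too little inward conductance.

The artifact comes from the extracellular domain. Deleting that domain removes the rectification, although it also inflates conductance. Inward current in ELIC depends on acidic residues lining the lateral fenestrations between subunits, the route most Na+ ions take in the relaxed channel. A likely but unproven explanation is that the deposited fenestrations are too narrow to supply the pore, though Na+ trapping at those acidic sites could also be responsible.

Relax the protein first, and restrain it afterwards. A schedule that works is to hold the backbone at 5 kcal/mol/Å² for 5 ns, release it over 20 ns and equilibrate for 25 ns. Then run four replicates of about 1 µs without backbone restraints or voltage, keeping the agonist bound with 0.25 kcal/mol/Å² restraints. In ELIC5, the fenestrations and apical opening widen, while the pore narrows but stays hydrated and conducting. Take at least two still-open snapshots after the RMSD plateaus, which takes 500–600 ns in ELIC5. Restrain each backbone to its snapshot at 5 kcal/mol/Å², and run three 150 ns replicates at each of 0, ±100 and ±250 mV.

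In ELIC5, expect inward conductance to rise about fourfold, to near the experimental value, and the outward-to-inward ratio to fall by more than half. Some rectification remains, because outward conductance now overshoots by roughly three-quarters.

Restrained human α7 nicotinic and zebrafish α1 glycine receptor structures also rectify strongly, with ions entering about tenfold more slowly than they leave. In the glycine receptor, poor Cl− entry appears as too little outward current. Relaxation is the place to start in such channels, and it appears to help the glycine receptor, though that is less certain. Several other open structures collapse and dehydrate when released, so don't assume that another pore will stay open.

Compare both polarities with recordings, since agreement at one can hide the artifact. The deposited coordinates remain suitable when both directions match. When ion entry from outside is selectively low, relax the full protein and restrain it to still-open snapshots for the voltage runs.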